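A fungal geneticist would expect any wild Neurospora strain to mutate duplicated DNA during sex. The Mauriceville isolate, a standard mapping partner, largely fails to, probably because its rid gene is faulty. Rates averaged over both parents therefore come out too low.

A virologist likewise expects a mutant and its repaired control to match outside the edited gene. They can carry many other differences, collected during purification and passage, whose effects are assigned to the edit. Each worker has trusted a stock in a respect that nobody checked.

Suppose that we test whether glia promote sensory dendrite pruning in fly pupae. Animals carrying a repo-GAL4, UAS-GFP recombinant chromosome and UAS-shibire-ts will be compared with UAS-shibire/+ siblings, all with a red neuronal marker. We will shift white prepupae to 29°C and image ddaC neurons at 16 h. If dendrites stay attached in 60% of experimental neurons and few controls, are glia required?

The comparison changes a whole stock chromosome along with the intended activity, so any defect it carries is added to the result. Like the fungal partner, the driver is presumed normal. Like the repaired virus, the siblings are presumed matched. A glial requirement could thus be claimed falsely.

In neuromuscular junction dismantling, repo-GAL4 stocks without shibire can give 50-70% arrest at 7 h after puparium formation at 29°C, while UAS-only controls look nearly normal. The reason is unknown, and whether dendrites are affected needs testing.

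1. Include the recombinant driver × background strain among the first crosses, keeping the neuronal marker.
2. Rear all three genotypes at 18°C and shift them together.
3. Subtract the higher control proportion, using your own dendrite measurements.
4. If the driver alone approaches 60%, withhold the conclusion and repeat with a backcrossed or independent driver whose baseline is low.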